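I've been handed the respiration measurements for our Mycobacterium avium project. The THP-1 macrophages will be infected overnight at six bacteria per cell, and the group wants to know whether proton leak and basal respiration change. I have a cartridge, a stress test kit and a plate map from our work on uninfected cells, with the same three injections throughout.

Both numbers depend on what I subtract as non-mitochondrial consumption. This map would have me measure it only after FCCP and then rotenone/antimycin A. With so many bacteria, that sequence may push oxygen use above where it started. I would be subtracting consumption that didn't exist at baseline, and could end up with negative respiration.

So I'll redraw the map with sixteen infected and sixteen control wells. Eight of each will get vehicle from port B, with oligomycin, the final inhibitors and the timing unchanged.

From those eight I'll average the normalized minima after rotenone/antimycin A, keeping infected and control values apart, since infection alone may raise them. Last baseline minus that average gives me basal respiration. The oligomycin minimum minus that average gives me leak, which should be positive and smaller than basal.

I shouldn't assume M. avium does this, as the evidence is sparse. I'll overlay the traces with and without FCCP. If they coincide both before port B and at the end, the old calculation will do.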